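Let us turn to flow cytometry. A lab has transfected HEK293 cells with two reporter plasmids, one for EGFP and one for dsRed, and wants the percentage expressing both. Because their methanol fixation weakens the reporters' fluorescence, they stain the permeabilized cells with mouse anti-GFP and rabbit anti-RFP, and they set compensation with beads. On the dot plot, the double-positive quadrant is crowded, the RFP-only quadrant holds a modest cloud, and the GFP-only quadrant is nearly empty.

An event lands in the double-positive quadrant when both antibodies stick to that cell. Since some rabbit anti-RFP antibodies also recognize EGFP, EGFP alone can put it there, while dsRed-only cells stay where they belong. Compensation beads cannot reveal this. So run cells transfected with just EGFP through the same fixation and both antibodies. If they move into that quadrant, and fall back when you withhold anti-RFP, replace the antibody and test again. Until that tube reads GFP-only, even a packed quadrant does not demonstrate co-expression.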